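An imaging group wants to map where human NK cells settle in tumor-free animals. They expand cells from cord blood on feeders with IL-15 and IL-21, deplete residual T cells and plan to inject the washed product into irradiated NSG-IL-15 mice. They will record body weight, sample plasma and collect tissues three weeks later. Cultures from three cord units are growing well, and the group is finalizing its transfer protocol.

**1. What could go wrong despite the washing and depletion?**

The NK cells remain highly activated. Depending on the donor, mice may lose substantial weight within 24–48 hours as plasma human IFN-γ rises, and some may need euthanasia long before imaging. Washing only removes the medium, while depletion guards against later graft-versus-host disease.

**2. What should change, and why should the cells still engraft?**

The group should add a rest of two to four days before injection. They should grow more cells than needed, wash them and replate at roughly one million per mL in RPMI containing 10% serum, adding no cytokines thereafter. Once transferred, the cells live on the recipient's human IL-15.

**3. How will they know it worked?**

Evidence for resting is slim and may not extend to cord blood, so each unit needs a pilot in irradiated mice under humane endpoints. Success means reduced CD69, retained viability and activating receptors, stable daily weights, barely detectable IFN-γ and human CD45⁺CD56⁺ cells at week three. If weight still drops, they should use the full four days or switch units.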